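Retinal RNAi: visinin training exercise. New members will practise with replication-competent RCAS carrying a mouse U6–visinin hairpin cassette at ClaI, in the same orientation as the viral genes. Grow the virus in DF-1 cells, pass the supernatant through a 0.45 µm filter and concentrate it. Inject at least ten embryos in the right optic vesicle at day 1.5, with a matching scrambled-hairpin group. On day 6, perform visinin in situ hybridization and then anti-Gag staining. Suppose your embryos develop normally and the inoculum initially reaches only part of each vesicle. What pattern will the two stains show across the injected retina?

The cassette must first survive as part of the viral RNA. Its U6 terminator stops polymerase III but not the polymerase II that transcribes the genome, so the shared orientation does not truncate the virus. Hairpin cleavage or transcription from the upstream LTR could reduce titre or U6 output somewhat, but neither is likely to abolish them. Virions of roughly 100 nm pass through the filter and are then concentrated.

In the vesicle, the virus integrates in dividing progenitors, whose descendants form radial columns. It also spreads to dividing neighbours, so coverage on day 6 will exceed that of the inoculum, although gaps will probably remain. Silencing stays within infected cells. Gag could appear without knockdown where infection is recent or the cassette has been deleted, but with a small insert, a low-passage stock and injection well before visinin expression, these should be minority cases.

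At detection, hybridization can weaken Gag staining, and dark precipitate can mask it in visinin-positive cells. However, Gag is abundant and spans the retinal thickness, so infection can be scored beneath the photoreceptor layer.

The injected retina should therefore show a largely complementary mosaic. Gag-positive columns and patches will have reduced or absent visinin in the outer retina, while neighbouring Gag-negative areas retain it, with some overlap at patch edges. Scrambled-hairpin eyes will show similar Gag patches with uninterrupted visinin. Adjacent central regions give the best comparison, because peripheral visinin is naturally weak at this age.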